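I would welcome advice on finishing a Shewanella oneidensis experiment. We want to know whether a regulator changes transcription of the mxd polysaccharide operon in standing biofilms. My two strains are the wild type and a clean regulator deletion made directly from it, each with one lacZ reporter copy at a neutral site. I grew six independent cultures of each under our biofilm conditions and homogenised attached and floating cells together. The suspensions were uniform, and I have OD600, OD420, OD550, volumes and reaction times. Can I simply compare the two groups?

Yes, a two-group comparison is appropriate. I would hesitate if you had removed a matrix synthesis gene from both strains to stop them sticking. Such a deletion can interact with a regulator mutation and produce a fold change that does not hold in matrix-producing cells. Your mutant came directly from the wild type, and the reporter sits at a neutral site, so both strains retain their matrix genes. You also used the growth conditions you want to explain. The data you have are the ones you need.

First, calculate Miller units for each culture as 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600).

Next, take logs and compare the groups with Welch's t-test, treating each independent culture as one observation. Back-transform the difference and its 95% confidence limits to obtain the mutant-to-wild-type ratio.

Finally, report that ratio and interval together with the absolute difference in Miller units. If the interval sits tightly around one, conclude that the regulator has no substantial effect on this promoter under these conditions.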